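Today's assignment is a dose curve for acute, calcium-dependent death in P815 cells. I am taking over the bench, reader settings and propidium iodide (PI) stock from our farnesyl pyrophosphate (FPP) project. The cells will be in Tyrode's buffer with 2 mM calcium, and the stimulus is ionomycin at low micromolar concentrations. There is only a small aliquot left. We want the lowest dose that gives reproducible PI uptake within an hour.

Does anything argue against having calcium there from the beginning? With FPP it would, because that lipid can precipitate in calcium-containing buffer. That is the reason for giving it 10 minutes with cells in saline before adding 2 mM CaCl₂.

My stimulus, however, is ionomycin. It has no pyrophosphate group and is routinely used at these concentrations in calcium-containing media. Binding calcium and carrying it across membranes is how it works. I have no comparable loss to prevent, so I will use complete Tyrode's throughout.

I will plate 100,000 cells in 80 µL with 2.5 µg/mL PI, take a baseline, and start the response with 20 µL of 5× ionomycin. A twofold dilution series with matched DMSO will make a reasonable first pass. I will read every 30 seconds for an hour and divide each well by its starting signal. Vehicle wells will show background death, and detergent-treated wells will show full staining. Then I will repeat the lowest dose that clearly separates from vehicle on another day.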